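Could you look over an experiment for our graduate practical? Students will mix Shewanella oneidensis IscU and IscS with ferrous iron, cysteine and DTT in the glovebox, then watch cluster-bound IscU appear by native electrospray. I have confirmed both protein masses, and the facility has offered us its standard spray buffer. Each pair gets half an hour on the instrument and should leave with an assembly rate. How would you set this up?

Bring your own buffer: deoxygenated 200 mM ammonium formate, pH 8.0. The facility's standard is probably ammonium acetate, which sprays beautifully but inhibits cluster assembly by bacterial IscS and IscU.

Even formate costs some activity, and you should measure how much for your proteins. Before class, record anaerobic assembly at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, with identical concentrations and path lengths. Divide the initial formate slope by the Tris slope. Give students that ratio and the optical curve to compare with their spectra, and explain that their rates are not physiological values.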